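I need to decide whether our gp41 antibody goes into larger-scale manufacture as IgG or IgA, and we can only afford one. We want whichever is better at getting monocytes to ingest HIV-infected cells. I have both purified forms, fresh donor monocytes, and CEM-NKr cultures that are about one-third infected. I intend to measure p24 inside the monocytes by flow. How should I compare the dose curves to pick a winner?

Change your targets first, or you may be choosing between two flat lines. Monocytes can fail to ingest even well-infected CEM-NKr cells, most likely because the cells are too bulky. Noise would then decide what you manufacture.

Use the smaller primary CD4+ T cells, negatively selected, stimulated with phytohemagglutinin for 48 hours and harvested three to four days after infection. You need just 10–40% p24-positive. Not every lab sees the same pattern, so include your line in the pilot and check.

Titrate both forms across 0.05–1 µg/mL on 30,000 targets for 30 minutes at 37°C. Add 90,000 dyed monocytes, confirming that they express CD89 so the IgA gets a fair test. After three hours, wash, stain surface CD3, fix, permeabilize and stain p24. Gate against no-antibody wells and make sure positive monocytes lack surface CD3.

At each dose, subtract the corresponding irrelevant isotype's percentage of p24-positive monocytes. Compare the corrected curves within each of several donors, and advance the form that is consistently higher. If neither clears background, postpone the decision.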